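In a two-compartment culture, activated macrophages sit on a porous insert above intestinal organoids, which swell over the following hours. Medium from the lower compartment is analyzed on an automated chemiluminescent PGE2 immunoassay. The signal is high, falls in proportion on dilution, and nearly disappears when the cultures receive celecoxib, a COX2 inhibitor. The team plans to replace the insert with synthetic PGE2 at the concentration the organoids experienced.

**Question 1. Does the instrument's reading establish that concentration?**

No. Whatever the detector, an antibody decides what is counted. PGD2, thromboxane and related macrophage products also cross the insert and may inflate the reading. They can dilute proportionally, and celecoxib suppresses them along with PGE2. The data show a change in prostaglandin output, but copying the number could overdose the organoids.

**Question 2. How should the concentration be obtained?**

Use liquid chromatography with tandem mass spectrometry and an isotopic internal standard. Clear the lower medium of cells and snap-freeze matched tubes at once, reserving one for the immunoassay. Add exactly 2 ng of PGE2-d4 to 1 mL before extracting, so that it tracks losses.

Extract first with acidified isopropanol plus hexane, next with hexane, and last with chloroform plus methanol. Combine the organic phases, evaporate them and dissolve the residue in 100 µL methanol.

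Inject onto C18 and record negative-ion transitions of m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. It is essential to demonstrate separation from PGD2 with authentic standards, because that transition cannot distinguish the two. Require signal at least five times the noise and seven or more points per peak.

Turn the PGE2/PGE2-d4 area ratio into nanograms with calibrators from the same batch. Divide by the original milliliters and multiply by 2.84 for nanomolar. Include blank medium and medium with known PGE2 additions as controls.

**Question 3. What can the immunoassay still contribute?**

It may turn out to be accurate, since the evidence for overestimation is thin and conflicting. Check by dividing its result by the mass spectrometry result for each matched pair, looking for values near one. The answer applies only to this coculture and treatment.

Without mass spectrometry, call the reading immunoreactive prostaglandins and regard it as a likely ceiling. Test threefold dilutions of synthetic PGE2 down to roughly one hundredth of it, and present the experiment as a dose range.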